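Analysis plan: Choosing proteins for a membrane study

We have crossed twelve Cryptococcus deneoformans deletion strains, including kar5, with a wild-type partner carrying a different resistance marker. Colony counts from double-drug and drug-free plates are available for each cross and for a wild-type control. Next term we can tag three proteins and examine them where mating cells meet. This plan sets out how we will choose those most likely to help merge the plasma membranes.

We will rank candidates by microscopy, because colony frequency reflects fusion multiplied by subsequent growth. Nuclei often merge early in this species, and its capacity for dikaryons does not ensure growth when they cannot. A single kar5 parent lowers recovery three- to fourfold with cell fusion intact.

For each deletion, in one and both parents, we will score fluorescent label transfer in about 100 joined pairs at 24 hours and divide by the wild-type fraction. Reduced transfer will qualify a protein for tagging. Low counts with normal transfer will be classified as probable loss after fusion.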